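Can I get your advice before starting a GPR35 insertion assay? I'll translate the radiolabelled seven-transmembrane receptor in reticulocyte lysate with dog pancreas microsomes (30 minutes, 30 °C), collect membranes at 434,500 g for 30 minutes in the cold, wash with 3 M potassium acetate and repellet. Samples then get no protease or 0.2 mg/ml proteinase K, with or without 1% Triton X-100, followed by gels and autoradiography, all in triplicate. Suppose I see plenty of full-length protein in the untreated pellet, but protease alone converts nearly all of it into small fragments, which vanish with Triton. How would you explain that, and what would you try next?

I'd first picture what proteinase K sees when GPR35 is correctly inserted. The N-terminus and three extracellular loops face the microsome lumen, while three intracellular loops and the C-terminal tail face the protease. Cutting those exposed loops destroys the full-length band and leaves the first helix and pairs of helices joined by lumenal loops, each roughly 5 to 10 kDa. So I wouldn't expect an inserted receptor to survive intact, as a secreted protein would.

Could the pellet be misleading me? That spin can bring down aggregates and ribosome-bound chains without any membrane, and high salt won't reliably remove a hydrophobic aggregate. The amount pelleted could therefore overstate insertion. To explain the whole result, though, aggregates would have to be almost completely cleavable, leave resistant small cores, and then lose those cores in mild detergent. That is possible, but a bilayer shielding transmembrane segments explains the pattern more simply, particularly with microsomes present during translation. I'd treat aggregation as a possible contribution to the pellet and a less likely source of the protected fragments.

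My reading is that receptor has probably inserted, its cytosolic loops have been clipped, and Triton has exposed the remaining pieces. That does not establish that all seven helices are correctly oriented, or what fraction inserted. Next I'd run the same assay without microsomes, where the protected fragments should be largely absent, and resolve the products on Tris-Tricine gels, quenching the protease with PMSF before adding sample buffer. If substantial material pellets without membranes, I'd switch to flotation for quantification. To establish orientation, I'd use an N-terminal tag with a glycosylation site far enough from TM1 to be modified. It should acquire an Endo H-sensitive glycan and remain protected unless Triton is added, while a C-terminal tag should be lost with protease alone.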